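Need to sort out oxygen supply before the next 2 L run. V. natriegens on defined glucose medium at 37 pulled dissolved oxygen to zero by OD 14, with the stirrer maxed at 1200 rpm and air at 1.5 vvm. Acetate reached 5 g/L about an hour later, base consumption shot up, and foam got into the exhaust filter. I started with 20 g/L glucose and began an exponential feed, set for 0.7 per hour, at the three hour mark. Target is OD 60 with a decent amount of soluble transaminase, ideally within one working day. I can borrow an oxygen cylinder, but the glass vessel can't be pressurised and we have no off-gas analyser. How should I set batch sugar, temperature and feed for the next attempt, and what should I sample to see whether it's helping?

I'd drop to 5 g/L batch glucose, run at 30 °C, and feed at 0.35 to 0.4 per hour only once the sugar is gone. You probably fed on top of residual glucose, so overflow and then oxygen limitation both produced acetate.

These starting settings assume about 0.33 g/L dry weight per OD unit and 0.45 g biomass per gram of glucose:

- Inoculate at OD 0.3 to 0.5 from an exponential preculture. Expect the dissolved oxygen (DO) spike around OD 6 to 7, after roughly three hours.
- Start feeding at 2 g glucose per litre per hour, which is 8 mL/h of 500 g/L feed for 2 L. You need about 50 g/L altogether, so supplement magnesium and trace metals, and hold pH 7 with ammonia.
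- Keep DO above 30%. Borrow the cylinder and blend oxygen in through oxygen-rated fittings as the stirrer nears maximum, keeping total gas around 1 vvm to reduce foam.
- When you can no longer hold DO, stop increasing the feed. On air alone, that may be around 8 to 10 g/L/h.
- Induce around OD 20 to 25, lower to 26 to 28 °C for solubility, and hold the feed constant, trimming it if glucose appears.

Add antifoam at the start, and fit a foam trap and spare exhaust filter.

Sample every 30 to 60 minutes for OD, glucose and acetate, chilling and spinning immediately. You want glucose near zero, acetate below about 1 g/L, and base use tracking the feed. For a live check, pause the feed: DO should jump within a minute. If it doesn't, wait until it does and restart about a quarter lower. After induction, save hourly pellets for soluble versus insoluble gels and activity assays with PLP added.

Expect 10 to 12 hours to reach OD 60. If that is too long, harvest nearer OD 40. If the enzyme is mostly insoluble, induce overnight at 22 to 25 °C with a reduced feed.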